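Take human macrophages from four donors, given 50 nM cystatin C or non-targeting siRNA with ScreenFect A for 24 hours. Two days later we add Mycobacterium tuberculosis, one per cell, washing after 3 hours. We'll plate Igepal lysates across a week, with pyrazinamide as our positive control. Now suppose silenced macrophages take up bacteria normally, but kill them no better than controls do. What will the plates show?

Colony counts reflect the viable bacteria remaining in each well, so anything that removes macrophages could imitate killing. ScreenFect A and siRNA can stress primary cells, and infected cells that detach are discarded with the medium. However, both arms receive the same lipid and RNA dose, followed by two days of recovery. A false difference would require toxicity specific to the cystatin C sequence or to loss of the protein, and a twofold drop would need roughly half the infected cells to be lost selectively. Nothing here suggests that, and normal uptake argues against substantial early loss. A viability reading in parallel wells would cover the later days.

The transfection reagents can also activate macrophages through innate RNA sensing or membrane stress. This could shift bacterial growth relative to untreated cells, but the non-targeting arm should shift with it. Washing likewise leaves a few extracellular bacteria in both arms.

Igepal dissolves the host membranes and could, in principle, injure the released bacteria. Mycobacteria tolerate brief exposure to dilute nonionic detergent well, and serial dilution reduces carryover onto the agar. Pyrazinamide is also diluted and is barely active at the near-neutral pH of the plates, so it should not suppress colonies after plating. Its need for acidic conditions does mean that its effect inside macrophages may be modest and gradual.

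The plates should therefore show similar colony counts for silenced and non-targeting cells, both at 3 hours and throughout the week. Counts will probably hold steady briefly and then rise together, with absolute levels varying between donors. Pyrazinamide wells should yield fewer colonies at the later times. With knockdown confirmed, those overlapping curves would correctly indicate that silencing cystatin C does not improve bacterial control.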